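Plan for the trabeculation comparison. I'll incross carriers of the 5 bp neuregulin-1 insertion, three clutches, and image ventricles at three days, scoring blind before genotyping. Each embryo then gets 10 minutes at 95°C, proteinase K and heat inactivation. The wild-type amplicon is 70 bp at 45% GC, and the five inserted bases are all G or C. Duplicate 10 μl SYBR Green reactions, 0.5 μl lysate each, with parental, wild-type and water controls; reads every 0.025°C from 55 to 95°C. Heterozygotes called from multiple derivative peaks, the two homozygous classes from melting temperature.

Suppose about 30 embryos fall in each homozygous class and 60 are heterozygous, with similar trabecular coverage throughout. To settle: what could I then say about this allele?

The comparison depends on separating the two homozygous classes, since each gives a single melting peak. Five added G/C pairs raise GC content from 45% to about 49% and lengthen the product, increasing its melting temperature by roughly 2°C. That comfortably exceeds the few tenths of a degree expected from well and lysate variation, so misclassification is unlikely to hide a phenotype. The 30:60:30 split also fits Mendelian expectations, with no sign that mutants died before scoring.

I could say that homozygotes survive to three days at the expected frequency, and that this allele, in one or two copies, has no detectable effect on ventricular trabecular coverage at that stage.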